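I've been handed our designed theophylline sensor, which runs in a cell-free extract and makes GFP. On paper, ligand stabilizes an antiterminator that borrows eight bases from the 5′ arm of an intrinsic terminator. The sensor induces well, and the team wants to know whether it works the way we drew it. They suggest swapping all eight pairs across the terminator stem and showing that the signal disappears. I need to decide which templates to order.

Order a graded set of swaps, and give every template a partner lacking the aptamer and the antiterminator's upstream strand. I'll swap one pair, then two, then three and onward, starting separately from each end of the borrowed stretch.

Being synthetic doesn't protect our hairpin. As few as four swaps beside the loop can weaken termination with pairing, GC content and U-tract all conserved. The eight-swap template could glow even if our drawing is right.

The partners will tell me which hairpins still stop polymerase. Readthrough is (F − B)/(C − B), with F the partner's fluorescence, B extract without template, and C a matched template without a terminator. I'll keep designs that stay near the original hairpin's value, allowing for replicate scatter and our induction range.

Then I'll read those full sensors with and without theophylline. If the smallest changes that keep GFP low agree from both directions, our mechanism is supported. The four-swap figure rests on a single natural terminator, so my partners must set our limit. If nothing qualifies, I'll alter the upstream strand wherever binding allows.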